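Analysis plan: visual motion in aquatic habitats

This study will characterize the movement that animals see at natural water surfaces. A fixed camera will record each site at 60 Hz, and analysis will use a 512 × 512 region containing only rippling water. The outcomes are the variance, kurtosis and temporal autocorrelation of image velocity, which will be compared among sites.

An analysis run on default settings could overstate variance and kurtosis and understate persistence, because Kanade-Lucas-Tomasi tracks can jump falsely on water. Mismatches among similar ripples are the probable cause, so reducing the window for locality is unlikely to help.

We will therefore enlarge the window to 129 × 129 pixels, covering many ripples, and restrict the search to one pyramid level. The forward-backward tolerance will be 8 pixels, since 0.25 can exclude most trajectories.

Minimum-eigenvalue features will be seeded on numerous frames and followed 32 frames each way. Velocities will be successive position differences, centred on the pooled mean for the recording to avoid the anticorrelation caused by centring individual tracks.

As support for these settings is only qualitative, pilot footage will be processed with 31-, 65- and 129-pixel windows and assessed through overlays, isolated spikes and track survival. We will adopt a smaller window only if false jumps are equally scarce.

Reported limitations will include spatial smoothing, dependence between overlapping windows, and a tendency for successful tracks to underestimate variance and kurtosis.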